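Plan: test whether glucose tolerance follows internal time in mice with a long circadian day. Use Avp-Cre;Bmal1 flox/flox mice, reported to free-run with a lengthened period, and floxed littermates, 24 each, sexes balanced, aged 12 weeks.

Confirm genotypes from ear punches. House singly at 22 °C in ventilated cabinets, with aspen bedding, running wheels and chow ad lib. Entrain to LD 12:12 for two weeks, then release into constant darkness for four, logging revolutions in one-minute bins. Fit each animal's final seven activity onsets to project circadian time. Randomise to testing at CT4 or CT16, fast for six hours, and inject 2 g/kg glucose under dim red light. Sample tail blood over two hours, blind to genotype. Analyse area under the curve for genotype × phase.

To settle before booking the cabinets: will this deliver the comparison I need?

Projecting circadian time from wheel running works in ordinary mice because activity begins sharply, repeats predictably and holds a stable relationship to the rest of the body's cycle. Calling onset CT12 in both genotypes assumes that the mutants retain all three properties.

A longer period alone is harmless, since individual fits accommodate it when circadian hours are scaled to each animal. A six-hour fast occupies only a slightly different fraction of a modestly longer cycle. Brief, dim red light is unlikely to shift phase appreciably, and floxed littermates with equal wheel access are suitable controls.

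The harder issue is why the period lengthens. Deleting Bmal1 in vasopressin neurons disables the clock in cells that help hold the suprachiasmatic network together. Weaker coupling can let evening and morning activity drift apart in constant darkness, producing an extended or fragmented active phase and sometimes loss of rhythm, though labs differ on whether these mutants lose their wheel-running rhythm. The final seven onsets come from the fourth week, when such changes could be well developed. Software may still fit a line through poorly defined onsets. Even a good fit would not show that onset marks the same internal phase in both genotypes.

Consequently, nominal CT4 could fall during established rest in controls but during lingering activity and feeding in mutants. The preceding fast would then remove different amounts of food, while phase errors would blur the contrast between CT4 and CT16. Either could generate a genotype × phase interaction even if glucose tolerance followed internal time normally. Excluding irregular animals afterwards would select the mildest mutants and shrink groups of only twelve.

There is a substantial risk that the plan will compare mismatched phases, although its size in this colony is uncertain. Before booking the full study, run a small pilot of both genotypes through the same four weeks of darkness, recording body temperature and feeding alongside wheel running. Proceed with onset-based scheduling only if projected onsets are predictable and align with those rhythms similarly in both genotypes.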